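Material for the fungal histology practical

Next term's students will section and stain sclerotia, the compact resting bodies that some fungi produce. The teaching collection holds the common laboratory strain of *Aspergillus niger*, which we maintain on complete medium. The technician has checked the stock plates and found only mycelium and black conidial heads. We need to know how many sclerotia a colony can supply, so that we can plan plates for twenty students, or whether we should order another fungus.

Keep the strain. Ordinary plates hide its ability to make sclerotia.

1. Prepare malt extract agar with 1% (v/v) Triton X-100, or 10 mL per litre. This detergent induces sclerotia, but fails in complete or minimal medium, so change the base too.
2. Spread about 25–100 conidia per 9 cm plate, so that colonies arise from single spores.
3. Incubate at 30°C for six days, then inspect colony margins under a stereomicroscope, where sclerotia should be abundant.
4. Count sclerotia per well-separated colony to plan the class. Yields vary between runs, so pour spares.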